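Dear student,

A quick look at an injured zebrafish heart, its regeneration blocked by a metalloproteinase inhibitor, might persuade you that fibroblasts had switched on smooth muscle actin. That is what the stain usually means in mammals. But the additional stained cells lack a fibroblast reporter, and may come from the heart lining.

Immunologists meet a similar trap when counting innate lymphoid cells with a Rorc reporter. The much commoner T cells share it, and those showing little surface receptor escape exclusion. Both times, a real signal is ascribed to the wrong owner.

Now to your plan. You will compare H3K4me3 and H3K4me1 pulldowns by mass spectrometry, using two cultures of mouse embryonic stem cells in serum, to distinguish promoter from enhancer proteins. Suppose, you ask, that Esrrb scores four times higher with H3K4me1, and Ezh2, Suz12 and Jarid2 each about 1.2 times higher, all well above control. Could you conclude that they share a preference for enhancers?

You too would be assigning a signal to its best-known owner. Enhancers are your fibroblasts, and the overlooked population is the chromatin stretching around repressed promoters, where neither mark is plentiful. Your three close scorers are PRC2 subunits, which blanket that chromatin. Their slight tilt toward H3K4me1 is a known result in these cells, and would have you inventing a partnership with Esrrb.

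The experiment reads the marks under a protein's whole spread, without knowing where its peaks lie. Three subunits on the same fragments are therefore not independent witnesses. Give Esrrb a provisional enhancer call and show all four ratios. Flag the other three, along with every other Polycomb subunit, and describe their near ties as compatible with binding around repressed promoters.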